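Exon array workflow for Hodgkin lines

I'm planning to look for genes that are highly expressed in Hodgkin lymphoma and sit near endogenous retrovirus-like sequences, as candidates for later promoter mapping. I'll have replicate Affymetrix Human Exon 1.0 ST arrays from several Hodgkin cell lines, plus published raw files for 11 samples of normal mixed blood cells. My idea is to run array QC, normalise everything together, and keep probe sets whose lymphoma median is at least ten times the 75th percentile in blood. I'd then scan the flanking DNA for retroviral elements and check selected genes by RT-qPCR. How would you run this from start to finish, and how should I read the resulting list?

The reference determines what your filter means, so I'd start there. B cells are a small fraction of blood, and an ordinary B-cell gene could therefore look tenfold enriched in a pure B-lineage line. To spoil the screen, such genes would have to crowd the list. That is unlikely, because classical Hodgkin cells have shut down much of the B-cell programme, including CD19, CD20 and CD79. A few retained lineage genes may pass and are easily flagged.

You are also comparing dividing cultures with mostly resting cells processed elsewhere. Laboratory effects can shift individual probe sets, but should seldom produce tenfold differences across a gene. Proliferation genes will pass, which costs some sorting without hiding your candidates.

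Retroviral elements make up about 8% of the genome, so many genes will have one nearby by chance. That would undermine a claim of promoter use, but you are only choosing what to map.

I'd go ahead as planned. Check array images, RLE, NUSE and clustering, then run RMA on all raw files together with one annotation. Remove cross-hybridising probe sets and those undetected in the lymphoma lines, keeping those that are silent in blood. Average replicates within each line, take the median across lines, and require a log2 difference of at least 3.32 over the blood 75th percentile. Favour genes supported by several probe sets, and flag cell-cycle and B-cell genes. Scan roughly 10 kb upstream and the early introns with RepeatMasker, prioritising sense-oriented LTRs, especially where expression begins downstream of the annotated first exon. Confirm by RT-qPCR on DNase-treated RNA with no-RT controls, including blood and, ideally, germinal-centre B cells, then use 5′ RACE on the best hits. Read the list as genes strongly expressed in Hodgkin lines relative to blood, with tumour specificity and retroviral promoter use still to be established.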